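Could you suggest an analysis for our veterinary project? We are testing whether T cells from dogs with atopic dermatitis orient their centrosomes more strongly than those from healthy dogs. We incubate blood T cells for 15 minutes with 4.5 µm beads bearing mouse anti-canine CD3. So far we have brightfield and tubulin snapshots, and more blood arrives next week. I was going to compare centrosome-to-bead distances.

First find out whether the beads are outside the cells. Jurkat and primary human T cells can engulf antibody-coated beads, which may then lie near the centrosome without a surface synapse. I do not know how often canine cells do this, and snapshots can miss it.

Next week, apply fluorescent anti-mouse IgG to fixed, unpermeabilized samples, so that internal beads remain unlabeled. Then permeabilize, add phalloidin and rabbit anti-tubulin, and take z-stacks. Report the proportion of enclosed or deeply wrapped beads in each group.

Where that proportion is small, keep the assay. Use only verified external beads, and count centrosomes under 4 µm from the bead's center, checking that this cutoff suits your cells' size.

If uptake is frequent in either group, move both groups to a flat surface, because the cells left after exclusions may be atypical. Settle anti-CD3-labeled cells on anti-mouse IgG-coated glass for 15 minutes at 37°C, and score centrosomes that are central and against the glass in side views.

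Describe your current results only as proximity that engulfment might explain.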